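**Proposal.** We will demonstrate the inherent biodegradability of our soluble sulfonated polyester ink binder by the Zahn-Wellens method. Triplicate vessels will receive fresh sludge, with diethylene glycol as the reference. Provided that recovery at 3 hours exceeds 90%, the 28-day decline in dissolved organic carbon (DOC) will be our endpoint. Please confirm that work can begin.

**Review.** The endpoint is broader than the claim, and whatever else it captures will inflate the answer. Whole-transcript RNA counts can likewise make a rare peptide look plentiful, when reads accumulate, for unknown reasons, outside its coding region. Your DOC decline includes carbon deposited on sludge or glass, so a persistent binder could appear biodegradable.

Good recovery at 3 hours does not exclude subsequent sorption, probably of breakdown products, and the overstatement can be large. Please revise before starting. Measure oxygen uptake and DOC in the same sealed, CO₂-trapped bottles, with 100–500 mg/L solids at 2.5–4 mg per mg test carbon. Claim biodegradation only if blank-corrected uptake reaches 60% of theoretical demand.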